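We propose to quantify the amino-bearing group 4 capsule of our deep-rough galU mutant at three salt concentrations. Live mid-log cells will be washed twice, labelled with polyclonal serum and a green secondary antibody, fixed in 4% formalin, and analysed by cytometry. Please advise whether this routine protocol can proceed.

Review: The order of steps implies that preservation would destroy the target. Plentiful targets often remain detectable, however. Strongly expressed fluorescent proteins can shine even in fixed, wax-embedded tissue, probably because only a portion need survive.

At least one capsule of this kind also keeps its polyclonal binding after formalin, whereas live staining can be weak and unreliable. Washing probably removes chains that formaldehyde would have linked through their amino groups. You risk understating capsule and obscuring any salt effect, and your final fixation won't restore the signal.

Please add fixation before the first wash. Pellet once, resuspend in PBS with 0.5% formalin, and agitate overnight at room temperature. Confirm on split cultures that staining becomes stronger and more reproducible while a polymer-negative strain stays negative.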